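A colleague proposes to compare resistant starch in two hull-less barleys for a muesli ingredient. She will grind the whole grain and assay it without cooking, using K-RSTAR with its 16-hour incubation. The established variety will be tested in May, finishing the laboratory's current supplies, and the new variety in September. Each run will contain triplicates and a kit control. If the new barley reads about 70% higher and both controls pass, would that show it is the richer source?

That result would need one more check, because the varieties may be digested with different lots of pancreatic α-amylase.

In uncooked wheat wholemeal, replacing only that lot can double measured resistant starch, even when the stated activity is identical. Kit controls and purified high-amylose bread wheat starch can show practically no change at the same time. The effect is known in wheat, so for barley it is a risk to test. It is worth testing here because a shift of that order could produce the whole expected advantage while both controls passed.

The most useful revision is to hold the May sample and assay both barleys together. She should set aside enough of one lot, note its number and include a well-mixed reference barley meal beside the kit control in all runs. That removes the lot difference from the comparison, although it does not certify the absolute values.

If she needs to use both sets of results, she should proceed this way.

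1. Save some of the May enzyme powder and flour, properly stored, and compare lot numbers when the next kit arrives.
2. If the numbers differ, mix each barley meal thoroughly. Run both meals and one kit control in triplicate with each lot, under otherwise identical conditions.
3. If either barley changes while the control holds, the control is overlooking a lot effect. Keep the May and September data apart.
4. If barley and control both change, investigate overall enzyme strength or preparation, and again keep the data apart.
5. If nothing changes beyond the precision of the test, compare the original results directly.

Should she want to quote a precise advantage, she should measure both varieties with two lots and claim only as much as both bear out.

I recommend approving the plan with both barleys moved into the September run, and choosing the ingredient on that comparison.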